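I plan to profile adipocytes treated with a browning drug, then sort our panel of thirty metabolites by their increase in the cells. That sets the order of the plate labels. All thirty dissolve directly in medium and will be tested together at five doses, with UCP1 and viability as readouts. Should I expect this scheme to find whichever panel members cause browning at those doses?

Solvent toxicity is the usual worry, but your compounds need no added solvent. More interesting is the sorting by intracellular level, since any pool can shrink when its outflow quickens, even while production climbs. A browning metabolite can fall in cells, possibly by export. Anyone cutting a list should therefore check decreases against raw medium data and favour changes absent with an inactive relative of the drug.

You, however, are cutting nothing. An exported compound might come thirtieth, but it receives the same test as the first. Expect the same hits whatever the ranking, though there may be none. Run the panel as planned, and call hits from UCP1 dose responses in viable cultures.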